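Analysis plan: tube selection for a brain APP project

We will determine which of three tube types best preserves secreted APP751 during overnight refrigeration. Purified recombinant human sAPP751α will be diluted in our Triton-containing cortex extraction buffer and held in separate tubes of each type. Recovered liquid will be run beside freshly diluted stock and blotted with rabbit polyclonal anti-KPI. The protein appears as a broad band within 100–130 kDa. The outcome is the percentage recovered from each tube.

The natural first choice is to total the anti-KPI signal across 100–130 kDa and treat it as secreted APP, and that is what we will do.

This would be unsafe with cortex extract. There, anti-KPI can reveal an extra band near 100 kDa that sAPPα and sAPPβ antibodies fail to detect, and full-length APP can share the upper band. Our tubes, however, contain only purified sAPP751α and buffer. They have no tissue to supply APLP2, immature cellular APP or membrane-bound APP, and the detergent has nothing to extract. Band assignment with further antibodies is therefore unnecessary.

The analysis will proceed as follows.

1. We will prepare independent tubes of each type from one dilution, keeping volume, temperature and holding time constant. Samples will be coded and distributed evenly across gels.

2. Equal volumes will be loaded. We will not adjust for protein content, since that would cancel the loss we intend to measure.

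3. Each gel will carry a buffer blank and a dilution series of fresh stock spanning the expected signals. Only unsaturated images will be analysed.

4. An identical region covering the entire broad band will be placed on every lane, and nearby background will be subtracted. Any lanes spoiled by transfer faults will be marked for repetition before decoding.

5. Intensities will be converted to amounts using the standards on the same membrane. Samples outside the linear range will be rerun at a suitable loading.

6. Recovery will be calculated as 100 × measured amount ÷ amount expected in the loaded volume if none were lost.

7. Repeat lanes will be averaged within each tube. Tube types will be compared by one-way analysis of variance, and we will report mean sAPP751α recovery with 95% confidence intervals. The type with the highest recovery will be adopted, with cost deciding if differences are negligible.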